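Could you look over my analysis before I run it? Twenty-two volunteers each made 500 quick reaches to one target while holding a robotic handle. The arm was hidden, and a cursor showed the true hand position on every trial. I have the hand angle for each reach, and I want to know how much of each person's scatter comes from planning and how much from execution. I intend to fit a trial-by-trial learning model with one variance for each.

Fit the two constant variances for each person as you intended, by maximizing the Kalman filter likelihood. That assumption becomes risky when a perturbation drives up the fast learning state, because its planning noise appears to grow with its magnitude. A constant fit then overstates execution noise and understates planning noise. Your cursor always showed the true hand position, so any fast state stays near zero and there is no such growth to model. Report both variances, and refit simulated sessions of 500 reaches to see how precise they are.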